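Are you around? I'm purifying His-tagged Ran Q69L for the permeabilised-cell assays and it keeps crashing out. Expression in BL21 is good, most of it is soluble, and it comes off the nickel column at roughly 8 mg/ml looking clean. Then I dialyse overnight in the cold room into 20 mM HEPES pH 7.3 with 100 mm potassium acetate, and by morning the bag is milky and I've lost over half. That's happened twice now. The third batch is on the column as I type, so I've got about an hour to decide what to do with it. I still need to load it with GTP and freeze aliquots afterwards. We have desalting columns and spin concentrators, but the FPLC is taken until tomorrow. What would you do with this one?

Skip the dialysis and desalt this batch into buffer containing magnesium and nucleotide. My best bet is that Ran is losing its bound nucleotide overnight without magnesium, and empty Ran aggregates readily. High concentration and leached nickel may be contributing.

Make up your HEPES and potassium acetate with 2 mM magnesium acetate, 2 mM DTT and 250 mM sucrose. Add 2 mM magnesium and 0.1 mM GTP to the elution buffer now, or to the collection tubes, and dilute the pool to 2 to 3 mg/ml.

Load it today, while it is still in elution salt. Add at least 2 mM GTP first, then 10 mM EDTA, and leave it for 30 minutes at room temperature. Move it to ice and gradually add magnesium to 20 mM. Try 100 µl first, since Ran is vulnerable during exchange. If that clouds, dilute further and exchange on ice for a couple of hours.

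Desalt into the new buffer, spin hard for ten minutes and snap freeze single-use aliquots. Measure by Bradford, because GTP inflates A280. You shouldn't need the concentrators, as 1 mg/ml is already about 40 µM.

If a trial desalt still turns milky, raise the potassium acetate to 250 mM and match the carryover in your assay controls.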